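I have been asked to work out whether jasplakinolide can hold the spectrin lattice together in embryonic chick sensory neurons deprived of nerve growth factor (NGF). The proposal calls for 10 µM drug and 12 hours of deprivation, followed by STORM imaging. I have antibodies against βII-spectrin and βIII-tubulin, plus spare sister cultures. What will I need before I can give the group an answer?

My first instinct is to score periodicity wherever spectrin shines. But in embryonic mouse dorsal root ganglion cultures, this treatment preserves the repeat while leaving occasional stretches unstained, and withdrawal alone lowers periodicity without reducing coverage over those hours. It isn't established that chick neurons behave the same way, so I need to check.

I'll expose healthy sister cultures to drug or vehicle for the full planned duration and co-stain them. Coverage will be the spectrin-positive share of the tubulin centerline length in registered widefield images, with tubulin unbroken and sharp through each gap. If the drug lowers it, periodicity alone will miss part of the effect.

For the deprivation experiment, I'll choose distal axons with the spectrin channel hidden, so that patchy ones get counted. I'll score STORM periodicity separately and note that blank segments were excluded.

Why would a stabilizer leave bare patches? The cause is unknown even in mouse, and my design doesn't rely on one. I'll start the sister cultures first, then report both measures for drug and vehicle, with and without NGF.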